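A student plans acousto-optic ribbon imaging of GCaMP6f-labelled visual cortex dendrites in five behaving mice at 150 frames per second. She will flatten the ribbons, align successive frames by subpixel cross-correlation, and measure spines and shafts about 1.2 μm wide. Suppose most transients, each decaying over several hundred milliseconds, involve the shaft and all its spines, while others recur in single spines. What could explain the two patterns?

Acousto-optic ribbon scanning samples narrow strips that follow a dendrite through three dimensions, with enough margin to keep the shaft and spines in view as the brain moves. Cross-correlation then corrects displacement within the flattened strip. GCaMP6f reports calcium entry with a fast rise and a slower decay, so at 150 frames per second each transient spans dozens of frames.

With structures only 1.2 μm wide, could leftover misalignment create these patterns? It would have to approach the width of a spine and repeatedly mimic that rise and decay. Subpixel alignment of a visible dendrite should typically leave errors of roughly a few tenths of a micrometre or less. A slip also displaces neighbouring structures together, dimming some measurement regions and brightening others in step with the movement. That can add noise, but it fits neither a whole segment brightening and decaying together nor one spine doing so repeatedly while its neighbours stay quiet.

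The widespread transients most likely reflect action potentials backpropagating from the soma, opening voltage-gated calcium channels in the shaft and spines together. Dendritic spikes could also contribute, and these recordings alone would not separate the two.

The single-spine transients reflect input at individual excitatory synapses. Calcium enters mainly through NMDA receptors, and the narrow neck, together with buffering and extrusion, largely confines it to the spine head. Their recurrence indicates repeated activation of the same synapse.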